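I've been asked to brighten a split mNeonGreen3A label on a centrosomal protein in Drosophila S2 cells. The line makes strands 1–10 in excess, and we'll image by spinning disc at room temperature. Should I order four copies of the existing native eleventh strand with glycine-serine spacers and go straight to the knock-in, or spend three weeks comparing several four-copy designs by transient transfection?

Either way, I'm confining several copies of a partly greasy peptide to a tiny volume. Molecules like that tend to cluster when crowded, so signal stops tracking amount. Soap-like compounds binding bacterial surface lipids show something similar: the assay's fluorescence climbs with dose and then drops, probably because mixed clusters trap and dim the dye.

My repeats could cluster with each other and leave the large fragment little to bind. In human cells, four native mNeonGreen3A strands are only about 1.3 times as bright as one, probably for that reason. For fly cells this is just a suspicion, but I could waste a whole knock-in on it.

So I'll run the comparison. Each redesigned repeat will lose its last aspartate and two methionines, which the fold hardly needs. I'll try one or two added terminal aspartates, to encourage repulsion, each with phenylalanine or tyrosine at position 12. All will be measured as arrays on histone H2B, against a co-expressed reference, with one and four native copies alongside. The brightest without aggregates goes into the genome.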